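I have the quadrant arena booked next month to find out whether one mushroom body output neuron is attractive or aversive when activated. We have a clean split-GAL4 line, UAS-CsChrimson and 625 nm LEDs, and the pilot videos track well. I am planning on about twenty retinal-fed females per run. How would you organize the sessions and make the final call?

Give half your runs to empty split-GAL4 crossed to your CsChrimson stock, and judge the neuron against those flies. Use both empty hemidrivers, ideally at your line's insertion sites. Such controls can prefer red light run after run, so a line sitting exactly at zero could be aversive. Ordinary empty GAL4 cannot stand in, because it may lack that preference. Support for this offset is limited, and your controls will show whether your rig has it.

Rear and feed both genotypes alike, and alternate them at the same LED setting. Allow 30 seconds each for acclimation, light, rest and light in the opposite quadrants. The swap removes positional bias, but attraction to light follows the LEDs.

Average (lit − dark) / total over the final five seconds of both light periods to get one score per group. Subtract the control mean from the experimental mean. The standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of groups. Call relative avoidance if the difference's confidence interval is wholly negative, and relative approach if it is wholly positive.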